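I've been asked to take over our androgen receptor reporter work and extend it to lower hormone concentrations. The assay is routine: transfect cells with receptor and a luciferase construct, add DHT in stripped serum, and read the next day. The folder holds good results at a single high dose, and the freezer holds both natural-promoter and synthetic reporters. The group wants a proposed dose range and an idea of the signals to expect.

I could draw a curve from DHT's affinity and anchor it to the high-dose result, but that would treat binding as transcription. The promoter can make the response much steeper and push it to higher doses. In transfected COS-7 cells, a natural PSA promoter can be strong at 10 nM and nearly off at 1 nM, while tandem elements already respond well. My forecast could be ten times too high.

Findings aren't consistent between labs, so I need curves from our own cells, serum and receptor level. I'll run each reporter with vehicle and tenfold steps from 0.1 to 100 nM, filling in 2, 3, 5 and 30 nM. Then I'll fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n) against concentration c, without fixing n. I'll inspect vehicle readings too, since a leaky reporter hides induction.

If a construct is flat at low doses but works at 10 nM, and the tandem reporter responds alongside it, I'll suspect its promoter. My provisional choice for the low range is the tandem reporter.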